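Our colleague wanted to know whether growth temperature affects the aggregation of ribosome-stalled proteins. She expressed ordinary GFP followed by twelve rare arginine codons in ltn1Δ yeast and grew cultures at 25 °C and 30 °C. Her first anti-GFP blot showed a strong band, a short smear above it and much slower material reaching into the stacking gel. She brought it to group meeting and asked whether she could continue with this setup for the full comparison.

Most people would keep the existing reporter, add controls and repeat the blot, and here that is the right choice.

Reporter design becomes a problem when Ltn1 is present. It ubiquitylates stalled chains on lysines and sends them for degradation, so the lysines must be removed to favour Rqc2's alanine-threonine (CAT) tails. GFP accumulates poorly after that change and may give no visible aggregates in plain extracts. That situation calls for a tolerant carrier, such as lysine-free Protein A ZZ stalled on a ribozyme-cleaved mRNA.

Her strain, however, lacks LTN1. The stalled chains already escape that route of degradation, and her GFP keeps its lysines, so rebuilding would solve nothing. Our review recommended that she proceed as follows.

1. Put the same plasmid into an ltn1Δ rqc2Δ strain. Also include GFP with a stop codon before the arginine run, to mark the size of the unstalled carrier.
2. Grow independent cultures at both temperatures and harvest them at matching densities.
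3. Lyse the cells and clear at about 1,000 g for five minutes. A spin at 16,000 g would pellet the aggregates.
4. Boil the extracts in SDS sample buffer and load equal amounts of total protein.
5. Transfer the whole gel, including the stack, and probe for GFP using exposures that are not saturated.
6. Score the short smear above the monomer separately from the much slower smear. The first indicates tailing, which does not by itself prove aggregation.
7. Check that both smears disappear without RQC2, and that aggregates are reproducible at 30 °C, her reference condition.
8. Compare the aggregate signal between temperatures, taking account of loading and total reporter signal.

If those controls behave, she can read the slow material in the usual way, as SDS-resistant aggregates of CAT-tailed chains. She went ahead with the plasmid she had.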